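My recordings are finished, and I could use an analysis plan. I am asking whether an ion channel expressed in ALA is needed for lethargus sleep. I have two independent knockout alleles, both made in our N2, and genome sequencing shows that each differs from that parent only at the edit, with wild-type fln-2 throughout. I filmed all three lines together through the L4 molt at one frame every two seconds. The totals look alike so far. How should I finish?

Go ahead with the ordinary comparison against the parent. Similar totals are suspect when a mutant brings other variants with it. The stock-center ceh-17(np1) strain, for example, carries fln-2(ot611) and must be genotyped and outcrossed before its low quiescence becomes visible. Your sequencing shows that the edits are the only differences, so there is nothing to cross away.

1. Subtract consecutive images and mark a frame quiescent when the change is under 1% of body size. Confirm that cutoff with paralyzed worms and awake larvae in your chambers, since confinement can itself promote sleep.
2. Calculate each animal's quiescent fraction in ten-minute windows by dividing quiescent frames by all frames. Apply the same rule for the start and end of lethargus to every line.
3. Treat quiescent stretches exceeding six seconds as sleep bouts and everything else as motion bouts. Tabulate total quiescence, lethargus length, bout durations and transitions for each worm.
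4. Compare each allele with N2, using the animal as the replicate and accounting for recording day. Give confidence intervals, and check whether they exclude a reduction large enough to matter.
5. Examine activity outside lethargus, because a sluggish channel mutant could be scored as sleeping.
6. Model sleep bout duration using preceding motion duration, genotype and their interaction, with animal as a random effect. This checks whether longer activity still leads to longer sleep, which totals cannot tell you.

If both alleles match the parent on these measures with suitably narrow intervals, accept the negative result. State that the channel is not required for normal lethargus sleep under your conditions. If the intervals are wide, record more animals, which will help because the backgrounds are matched. Keep the conclusion to this gene and to lethargus, since you have not tested ALA itself or stress-induced sleep.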